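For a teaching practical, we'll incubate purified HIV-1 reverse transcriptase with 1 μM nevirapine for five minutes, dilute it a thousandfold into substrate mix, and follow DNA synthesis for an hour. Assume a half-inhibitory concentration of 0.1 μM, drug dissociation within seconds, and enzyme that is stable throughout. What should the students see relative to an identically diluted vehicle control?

Any prediction that activity returns on withdrawing an inhibitor calls for some thought, because inhibition can outlast exposure. In 293T cells, four hours of 10 μM nevirapine leaves vector cDNA synthesis depressed well after a medium change, so recovery there must be measured. The cause is unknown, but the candidates require either cells or particles that can decay.

Your tube contains neither. With stable, purified enzyme and rapid dissociation, ordinary binding equilibrium applies. Dilution leaves 0.001 μM drug, giving a relative rate of 1/(1 + 0.001/0.1), or about 99%. Run the practical as written, and expect synthesis to resume promptly at essentially the control slope.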